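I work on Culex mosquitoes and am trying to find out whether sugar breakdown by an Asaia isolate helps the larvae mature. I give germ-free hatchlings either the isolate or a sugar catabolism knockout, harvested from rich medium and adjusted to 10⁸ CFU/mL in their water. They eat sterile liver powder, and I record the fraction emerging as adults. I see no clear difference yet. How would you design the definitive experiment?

Vary the starting dose first. Your added cells may themselves feed the larvae, covering for the knockout, whereas a sparse inoculum must make its biomass from liver powder. Masking has not been established for this pairing, so test both strains, washed, at roughly 10³ and 10⁸ CFU/mL side by side. If the parent is unreliable at 10³, use the lowest dose that works. Check by plating that the knockout multiplies and colonises like the parent. If it does, yet yields fewer adults only from the sparse start, the heavy dose was hiding its metabolic defect.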